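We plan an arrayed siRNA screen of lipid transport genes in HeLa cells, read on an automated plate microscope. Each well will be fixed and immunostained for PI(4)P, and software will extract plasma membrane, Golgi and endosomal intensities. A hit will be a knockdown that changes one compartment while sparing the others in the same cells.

Each intensity arises when software sums the fluorescence inside a mask, and it returns a number even where the stain misses the lipid. With an antibody, saponin wells would lack the Golgi pool and digitonin wells the plasma membrane pool. An undetected compartment could then be scored as spared. Duplicate plates in different detergents would lose the pairing within cells.

We will therefore replace immunostaining with purified, dye-labelled SNAP-P4C, which displays all three pools in HeLa cells. Automation must preserve its entire recipe. Plates will receive 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde) for 20 minutes at room temperature, followed by quenching, 45–60 minutes on ice in PIPES buffer with 500 nM probe, 0.5% saponin and 5% BSA, cold washes and post-fixation.

Setup wells will carry a Golgi marker and confirm that GSK-A1 reduces plasma membrane signal and PI4KIIIβ-IN-10 reduces Golgi signal against vehicle (separately, 100 nM, 30 minutes before fixation). Since detection may be unequal between compartments, each will be normalised to its own non-targeting control. Hits will be called from these three-compartment, single-cell profiles.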